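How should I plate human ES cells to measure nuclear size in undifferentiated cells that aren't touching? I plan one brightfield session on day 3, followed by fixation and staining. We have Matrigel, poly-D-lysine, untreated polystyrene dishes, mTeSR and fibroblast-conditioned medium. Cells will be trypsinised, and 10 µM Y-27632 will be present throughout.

Light damage hardly matters with a single brightfield session. The real decision is that you need cells to hold the floor while letting go of each other. When one additive affects both kinds of adhesion, its result depends on the surroundings, so components cannot be picked independently.

Y-27632 weakens junctions by lowering myosin II activity, yet at your dose colonies persist on Matrigel in conditioned medium. On untreated plastic in mTeSR, the cells don't attach. Either choice could persuade you that isolated growth is impossible.

The pairing that works is untreated polystyrene with conditioned medium, which probably provides attachment factors. With continuous 10 µM inhibitor, the cells attach and self-renew mostly separately. Seed about 10,000 cells/cm² and image the dish surface on day 3, before rising density produces clusters. Then stain for Oct3/4 and E-cadherin, and measure Oct3/4-positive cells that share no border with a neighbour.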